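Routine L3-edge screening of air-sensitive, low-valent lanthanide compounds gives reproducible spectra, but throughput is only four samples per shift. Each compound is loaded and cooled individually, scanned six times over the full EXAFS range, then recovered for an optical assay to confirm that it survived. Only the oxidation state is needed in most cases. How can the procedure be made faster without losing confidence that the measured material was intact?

Replace the six EXAFS scans with two or three short XANES scans, and cool several samples at once. Together, these changes could plausibly give 12 to 20 samples per shift. Time one current cycle first to see whether scanning or cooling deserves attention first.

Scan from about 150 eV below the edge to 250 eV above, using 5 eV steps in the pre-edge, 0.3 to 0.5 eV within 30 eV of the edge, and 2 to 3 eV beyond. At 0.5 to 1 second per point, each takes roughly five minutes, or less with continuous scanning. Record a reference foil simultaneously, and reserve EXAFS for structural questions.

Load six to eight individually sealed samples per holder in the glovebox, and keep a second holder ready and cold. Group them by element, with their trivalent precursors. If the cryostat only takes one sample, preloaded cells and cold transfer recover much of the time. A liquid nitrogen stage is usually sufficient, with vacuum and an unfocused beam.

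To check integrity, overlay the first and last scans, and attenuate and move to a fresh spot if they differ. Matching scans only exclude ongoing damage, so include a sensitive sentinel in each holder, such as a known Sm(II) complex, whose oxidation produces an obvious peak about 7 eV higher. This tests the shared handling, though not each seal.

Let the result decide which samples need the optical assay. A clean divalent spectrum shifted by 7 to 8 eV is its own evidence that the oxidation state survived, so one spot check per holder is reasonable. Keep the assay for new compounds, unexpected results and compounds whose added electron enters 5d or a ligand orbital, since these usually shift by about 1 eV or less and resemble their oxidation products. Store those samples cold and assay them together away from the beamline.

For tris-cyclopentadienyl Gd, Tb, Dy, Ho, Er and Lu, second derivatives can reduce that assay to spot checks too. The trivalent precursor has an extra minimum about 2 to 3 eV below the white line maximum, which vanishes on reduction. Call a sample predominantly divalent if it lacks this minimum while the precursor and a 1:1 mixture show it, with identical light smoothing and comparable noise. A weakened minimum indicates trivalent contamination. This check is qualitative and needs validating for other ligands or metals.

Validate the shorter procedure once on three or four previously measured compounds, including your most fragile.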